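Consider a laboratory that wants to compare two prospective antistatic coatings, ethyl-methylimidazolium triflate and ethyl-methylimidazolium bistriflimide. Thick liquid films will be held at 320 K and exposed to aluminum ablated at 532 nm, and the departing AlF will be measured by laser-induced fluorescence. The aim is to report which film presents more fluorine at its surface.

The two films have different anions, and that alone can change AlF yield more than tenfold. Triflate gives a tenth to a fifteenth of bistriflimide's signal at similar simulated exposure, so a faint signal does not demonstrate a fluorine-poor surface. Work near 42 J/cm², where triflate is weak but quantifiable, accepting that surface sensitivity may suffer. Alternate the films, compare their integrated signal ratio with the simulated exposure ratio, and allot averaging time from the measured response. Report the results as AlF yields, and rank surface fluorine only with independent confirmation.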